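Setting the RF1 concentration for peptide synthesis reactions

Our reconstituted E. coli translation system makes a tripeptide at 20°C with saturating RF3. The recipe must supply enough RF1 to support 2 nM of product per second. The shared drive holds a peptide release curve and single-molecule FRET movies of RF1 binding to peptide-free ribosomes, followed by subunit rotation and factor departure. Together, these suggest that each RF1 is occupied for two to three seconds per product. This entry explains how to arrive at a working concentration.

Budget for about 30 s per RF1 cycle until you have measured it. A ribosome that has just released its peptide behaves as though it must pass a slow activation step before rotating. Ribosomes that rebind RF1 are already past that step, so the stored movies leave it out. Adding the roughly 0.5 s for peptide release does not restore it.

1. **Measure on ribosomes carrying peptidyl-tRNA.** Time each one from its first RF1 binding to rotation, because every product requires this wait. Omit ribosome recycling factor and keep later bindings as a separate set.

2. **Match the production temperature.** Activation drops from about 30 s at 20°C to under 1 s at 30°C, so a warm stage will lead you to supply too little RF1.

3. **Record six minutes at 10 frames per second.** Aim for dye lifetimes near 300 s, since bleaching preferentially removes long waits.

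4. **Titrate RF3, including zero.** Fit the mean wait to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3 bound. Omit 1/ka for later bindings. Fix k3, about 3 per second, by timing rotation from productive binding of labeled RF3, because the plateau gives only 1/ka + 1/k3. Extra RF3 cannot shorten activation.

5. **Calculate the demand.** Add about 1 s for RF1 departure to the plateau and multiply by the production rate. At 2 nM per second, a 30 s cycle occupies 60 nM active RF1, about ten times the original estimate. Supply more than this so that free RF1 remains, and allow for the ribosomes occupied too.

6. **Confirm in bulk.** With excess termination complexes and saturating RF3, active RF1 divided by the initial release rate should roughly match your cycle time. This check matters because the planning values cover only short peptides and one stop codon.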